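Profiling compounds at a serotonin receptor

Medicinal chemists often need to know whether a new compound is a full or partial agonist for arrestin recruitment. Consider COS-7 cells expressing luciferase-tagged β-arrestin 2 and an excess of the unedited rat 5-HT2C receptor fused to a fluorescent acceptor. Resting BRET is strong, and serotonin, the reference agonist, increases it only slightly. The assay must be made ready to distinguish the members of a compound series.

Receptor abundance should be settled first. A constitutively active receptor supplied in excess can bind arrestin at rest, compressing every agonist response. Additional replicates cannot restore that lost range.

Keep arrestin DNA low and constant, and dilute receptor DNA in half-log steps across three orders of magnitude, reaching receptor-to-arrestin ratios near 1:100. Balance the mixtures with empty vector. At every step, measure the acceptor-to-donor emission ratio with vehicle, saturating serotonin and an inverse agonist such as SB 206553. Each ligand's ΔBRET is its ratio minus the vehicle ratio.

An elevated baseline, a weak serotonin response and a negative inverse agonist ΔBRET together indicate surplus receptor. Profile agonists at the level with the greatest reproducible serotonin ΔBRET, and inverse agonists at high expression. Verify that donor output is stable and that resting BRET declines toward the donor-only value on dilution.

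This behavior varies among receptors, and the procedure rests on P2Y1 in a single cell line. It must therefore be tested in each new system. A flat response with no baseline elevation requires a different explanation.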